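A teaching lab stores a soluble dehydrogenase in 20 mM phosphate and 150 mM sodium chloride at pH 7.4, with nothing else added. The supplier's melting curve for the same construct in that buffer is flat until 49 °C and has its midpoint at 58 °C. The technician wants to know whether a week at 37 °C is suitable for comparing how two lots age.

A melting curve tracks the balance between folded and unfolded molecules. For two states, their ratio is exp[(ΔH/R)(1/T − 1/Tm)], in kelvin, so folding dominates well below the midpoint, Tm.

Detergent can move that midpoint: 0.75% CHAPS appears to lower scaffolded SARS-CoV-2 receptor-binding domain's from about 49 to 37 °C, calling for ageing near 25 °C. Shifts vary in size and direction, so measure whenever you add detergent.

This buffer contains none and matches the supplier's. The proposed temperature is 21 °C below Tm and beneath the onset. Proceed at 37 °C.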